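A single test condition favours whichever candidate it happens to suit.

Maize that resists fungal contamination at the customary screening temperature can fare as badly as susceptible maize in hotter storage, probably because heat weakens the kernel's defences. The screen flatters it.

An antibody pre-incubated on ice can block the human cell-death protein BAK yet seem useless against the mouse version. It binds that version slowly and needs warmth to work. Both rankings depend on the setting.

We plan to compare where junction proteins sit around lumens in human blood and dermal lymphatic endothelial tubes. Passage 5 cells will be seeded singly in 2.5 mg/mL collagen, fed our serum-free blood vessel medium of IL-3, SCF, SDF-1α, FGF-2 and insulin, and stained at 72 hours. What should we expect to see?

Two kinds of cell inherit conditions developed for one, so the other risks being underrated.

| Case | Shared setting | Favoured |
|---|---|---|
| Maize | Usual temperature | Heat-sensitive line |
| Antibody | Ice | Human protein |
| Tubes | Five-factor medium | Blood cells |

Expect blood tubes beside lymphatic cords that have few lumens and appear to fall apart. Their junctions could be mistaken for normal lymphatic architecture.

Unlike a temperature adjustment, the remedy here takes extra ingredients, which analogy cannot supply. Contractility and regression signalling are the suspected obstacles. Add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin to the first feed, immediately after polymerization, and renew everything at 48 hours. Include equally treated blood cultures. Branched lymphatic networks open within 48–72 hours without VEGF-C. Confirm lumens in CD31-stained confocal cross-sections before mapping junctions.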